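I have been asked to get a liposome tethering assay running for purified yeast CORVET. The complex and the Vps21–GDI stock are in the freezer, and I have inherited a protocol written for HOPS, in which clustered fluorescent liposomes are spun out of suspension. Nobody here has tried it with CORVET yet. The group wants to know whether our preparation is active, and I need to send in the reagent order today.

I must order enough long-chain PI3P to make it 10 mol% of the lipid. Copying the HOPS recipe would give me only 1–2 mol%. HOPS is forgiving about its membranes, but CORVET depends on the lipids as well as its Rab, so I could end up discarding good protein.

Can I recover the cost by using only PC and PE around it? No, that mixture fails even with dilinoleoyl chains and high PI3P, and it is unclear which other ingredients matter. Palmitoyl-oleoyl stocks will not do either, possibly because they pack too tightly.

Only PC gives way, then, dropping to 37.6 mol%. I will keep PE at 18, PS at 4.4 and PA at 2, buying all four as dilinoleoyl lipids. I also need soy PI at 18, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 each.

I will give Vps21-loaded, 100 nm liposomes (0.17 mM lipid) ten minutes with 100 nM CORVET at 27 °C, then five minutes at 2,500 × g. The fractional loss of supernatant fluorescence must exceed my buffer-only and Rab-free controls. Since 10 mol% is only a roughly mapped working level, I will titrate around it later.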